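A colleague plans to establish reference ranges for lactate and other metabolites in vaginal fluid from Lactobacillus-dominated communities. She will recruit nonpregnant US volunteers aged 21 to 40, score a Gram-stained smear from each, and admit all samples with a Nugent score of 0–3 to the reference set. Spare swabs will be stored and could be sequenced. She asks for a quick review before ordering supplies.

Low Nugent scores are common in vaginal communities dominated by Enterococcus or Staphylococcus in this population, although the scoring rules would put a sample without lactobacilli in the intermediate range. Her entry criterion could therefore admit communities that her reference ranges are not meant to describe, and the scores would give no warning.

The smear can stay as a first screen, but she should run 16S sequencing on the spare swab from each candidate. Profiles with little Lactobacillus, Gardnerella or BVAB1 should be flagged as type IV-C and sorted by subtype, with VALENCIA or a similar tool. She should list Enterococcus (C2) and Staphylococcus (C4) separately beside their smear results, using one sample per volunteer and scores assigned without sight of the profiles. That will show how many of each her screen lets through. Their low scores should stay as read, with no adjustment to 4.

I recommend approving the plan with sequencing added to the order, and admitting a sample to the reference set only when its profile shows Lactobacillus dominance.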